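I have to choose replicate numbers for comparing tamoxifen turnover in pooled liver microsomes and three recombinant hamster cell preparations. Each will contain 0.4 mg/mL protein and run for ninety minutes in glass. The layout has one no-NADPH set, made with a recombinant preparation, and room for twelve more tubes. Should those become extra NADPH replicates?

Unequal protein is the obvious worry, but all four are matched. What bothers me is correcting one material's loss with another's blank. Whatever that blank fails to reproduce gets counted as the target process. Coated carbon nanotubes illustrate this: heating overstates the coating even after subtracting a bare-tube blank, probably because coated tubes themselves burn early.

Here, extra non-metabolic loss from liver would read as enzyme activity, and replication would only make that error more precise.

For unknown reasons, such loss can differ by tens of percentage points between preparations, even in glass. It could supply all my apparent turnover, leaving no basis for a preliminary figure. I'll spend nine tubes on triplicate no-NADPH controls for the other three preparations, and three on microsome-free blanks. I'll subtract within each preparation and call any difference within replicate scatter unresolved.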